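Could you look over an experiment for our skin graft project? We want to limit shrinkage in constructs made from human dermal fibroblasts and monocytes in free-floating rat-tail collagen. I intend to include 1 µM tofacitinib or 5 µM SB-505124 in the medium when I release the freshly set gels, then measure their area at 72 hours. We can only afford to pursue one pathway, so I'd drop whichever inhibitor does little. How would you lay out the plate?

I would give each drug two chances, one at the start and one a day later, before you drop either.

The reason comes from a close relative of your system, in which healthy human monocytes and dermal fibroblasts sit in attached bovine collagen. There, 1 µM tofacitinib is a strong inhibitor of contraction if added at 24 hours, but gels that receive it at the start go on to contract strongly. SB-505124 at 5 µM works only at the earlier of those times. The explanation is still open, and I can't promise that floating rat-tail gels will follow suit. If they do, your plan would favor TGF-β simply because of when you dosed.

1. Prepare one batch of cells and collagen, with replicate gels for every arm.
2. For each inhibitor, treat one arm at the start. Leave another drug-free until 24 hours and then treat it at the same concentration.
3. Add a tofacitinib arm dosed at both times, and another given that total in one dose. This helps separate the effect of replenishing from the effect of using more drug.
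4. Match solvent and medium handling in the vehicle arms.
5. Photograph the gels at 0, 24 and 72 hours. Calculate percent contraction as 100 × (1 − area ÷ starting area). The middle image shows how much graft area you lose while waiting.
6. Check viability, and measure phospho-STAT3 in spare gels.

Then let the tofacitinib arms set your schedule. If the starting dose works, use it. If it fails but the delayed and repeated doses both succeed, the drug may be fading, and you can delay or replenish. If all arms fail, keep JAK under consideration until you have confirmed phospho-STAT3 suppression. If the delayed dose alone succeeds, withhold tofacitinib for the first day. Choose between the pathways only after comparing each drug on its own best schedule.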